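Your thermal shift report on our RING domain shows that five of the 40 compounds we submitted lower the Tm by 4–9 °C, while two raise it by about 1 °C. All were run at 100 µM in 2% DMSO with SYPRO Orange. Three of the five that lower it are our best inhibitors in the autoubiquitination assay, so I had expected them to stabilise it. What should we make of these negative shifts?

My best bet is that these compounds remove zinc or react with the cysteines holding it. A RING needs its two zincs to fold, so this would explain both the lower Tm and the inhibition. Treat the three inhibitors as suspect for now. Aggregation or dye interference comes next, with specific binding to a less stable conformation less likely.

The quickest test is to repeat the melts and inhibition assay with and without 50 to 100 µM zinc sulfate, including zinc-only and EDTA controls. Rescue points to chelation. Cysteine modification may not be rescued, so also check intact mass for adducts or disulfides, without reducing the sample. FluoZin-3 can confirm zinc release, although strong chelators can mask it. If any hits are thiols or thiones, check their DMSO stocks by LC-MS for disulfides, which may oxidise the zinc ligands. Repeat those melts with fresh compound and with fivefold excess TCEP over compound, since equimolar DTT may protect poorly.

For aggregation, see whether 0.01% Triton X-100 weakens inhibition, keeping detergent out of SYPRO runs. Wells containing only compound and dye will reveal background fluorescence. Testing an unrelated RING and E2 ubiquitin loading is also worthwhile, since thiol-reactive compounds can inhibit E1 and E2 directly.

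Keep any inhibitor that proves selective and reversible, and confirm binding by NMR or SPR. The 1 °C increases merit follow-up only if they exceed replicate scatter and grow with dose.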